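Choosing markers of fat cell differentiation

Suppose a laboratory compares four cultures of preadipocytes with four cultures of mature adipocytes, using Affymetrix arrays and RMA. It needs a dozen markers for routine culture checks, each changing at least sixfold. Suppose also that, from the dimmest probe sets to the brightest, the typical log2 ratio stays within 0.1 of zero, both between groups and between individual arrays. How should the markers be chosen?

Intensity-dependent skew left by RMA matters when small changes count, especially in lists chosen by significance alone. Such work calls for straightening each array with a lowess curve fitted to a common rank-invariant gene set.

Here the trend amounts to at most 0.1 log2 unit, or about 7%, whereas a sixfold change is about 2.6 units. So slight an offset cannot manufacture such a marker. The laboratory should test the ordinary RMA values, apply its sixfold filter and take the twelve strongest, most consistent genes.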